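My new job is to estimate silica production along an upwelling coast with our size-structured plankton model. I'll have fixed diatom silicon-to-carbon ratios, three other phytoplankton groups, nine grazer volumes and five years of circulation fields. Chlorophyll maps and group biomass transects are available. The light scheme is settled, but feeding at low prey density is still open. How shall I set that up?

My whole estimate rests on one contestant in a competition, and I'm choosing how much cover each contestant gets. Handing out equal cover sounds fair, but probably entrenches those that already win the nutrients. Here they are the tiny cells, which build no silica shells. I could get the total biomass about right and report far too little silica production.

So I shouldn't default to one refuge for all nine grazers. It can leave diatoms the smallest group despite upwelling, and the chlorophyll maps wouldn't tell me. Only thresholds that climb with grazer volume are known to yield coastal diatom dominance, though the scaling is provisional.

I'll start at T = 0.012·V^0.27 mmol C/m³, with V in µm³, and calculate ingestion from food above T. Then I'll repeat with 0.025 and with a shared control, and judge all three against the transects before converting anything to silica.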